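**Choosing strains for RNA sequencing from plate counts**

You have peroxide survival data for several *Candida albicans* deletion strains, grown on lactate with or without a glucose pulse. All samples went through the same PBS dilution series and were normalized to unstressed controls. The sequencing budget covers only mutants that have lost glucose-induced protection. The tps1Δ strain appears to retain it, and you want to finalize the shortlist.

Keep tps1Δ on the shortlist until you have reassayed it in a validated diluent.

**Cause:** PBS can kill this mutant within 20 minutes, apparently through hypoosmotic shock. Your survival figure is the true value multiplied by the ratio of dilution recovery in stressed cells to that in unstressed cells. If glucose alters that ratio, you could discard a strain that really has lost protection.

**Check:** Leave samples in PBS, fresh medium and 1 M sorbitol for 20 minutes, or your longest bench delay, before plating. Express counts relative to medium. Cover every treatment, the wild type and any other potentially fragile mutant.

**Fix:** Unless its recovery is poor, use sterile 1 M sorbitol for all quenches, washes and dilutions, controls included, and plate promptly. Choose prototrophs with matched markers. Reduce the mutant's peroxide dose until either a rise or a fall in survival would show, then compare with and without glucose at that dose. Select strains from these new counts.

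**Limits:** The supporting evidence is modest, and no established factor can correct your old numbers.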